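# Reading saturation transfer in gels with additives

## Lower gelator STD need not mean displacement

In phenylalanine hydrogels with amino acid additives (5:1 gelator to additive, 303 mM total), the gelator's saturation transfer difference (STD) NMR response falls whether the gel stiffens, softens or stays unchanged. These comparisons are with pure 303 mM phenylalanine.

Reading this as displacement, as is appropriate for ligands sharing a protein pocket, can predict softening where stiffness rises by about three-quarters. Tryptophan joins the rigid network, and its gel is stiffer, with less phenylalanine dissolved. Serine stays in solution, and its gel is less than half as stiff, with more phenylalanine dissolved.

Altered exchange at fibres lacking a fixed number of sites might explain the lower STD, but this has not been shown. Dilution could contribute, since substituting additive removes one-sixth of the gelator. Match your additive-free control to the mixture's gelator concentration, here about 253 mM.

Behaviour with other gelators, other ratios or drug additives is not established.

## Measuring dissolved gelator and STD

One workable approach uses gels aged 24 hours in D₂O. Integrate solution proton peaks against a coaxial standard, with a 10-second recycle delay.

At 298 K, saturate where only the network resonates, here 0 ppm, for 0.25–6 seconds, using 40 ppm for the reference intensity I₀. Calculate STD = (I₀ − Isat)/I₀ and fit STD(t) = STDmax[1 − exp(−kt)]. Compare initial slopes, STDmax × k, to limit relaxation and rebinding bias.

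## Locating the additive

Carbon-13 cross-polarisation magic angle spinning (CP/MAS) of wet gels detects rigid additive, whether in fibres or separate crystals. Workable settings are 8.5 kHz spinning, 2 ms contact and a 20-second recycle delay.

Broad additive peaks together with STD comparable to the gelator's support incorporation. Without CP/MAS peaks, weak additive STD suggests surface contact, and no STD suggests a free additive. Strong negative NOESY cross-peaks with the gelator, and proton T₁ values that track it on heating, also support incorporation.

Incorporation does not guarantee stiffening: tyrosine shares tryptophan's STD and CP/MAS pattern but leaves stiffness unchanged. It also dissolves incompletely and leaves separate crystals, so look for extra powder diffraction reflections even when CP/MAS peaks are broad.

## Deciding what the fall means

Compare the mixture with its matched control:

- If gelator STD agrees within about 10%, treat the fall as dilution or noise.
- If lower with more gelator dissolved, test for softening.
- If lower without more dissolved, net displacement is unlikely; run CP/MAS, diffraction and rheology.

Without this comparison, leave displacement undecided and judge stiffness by rheology.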